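X-ray scattering serves as a ruler for structures too fine to see, including the lattice of filaments in muscle. Embed the muscle in the resin Technovit 9100, though, and that lattice can contract by roughly a third. Measuring more specimens would only pin down the contracted value, because replication cannot remove a change that preparation keeps introducing.

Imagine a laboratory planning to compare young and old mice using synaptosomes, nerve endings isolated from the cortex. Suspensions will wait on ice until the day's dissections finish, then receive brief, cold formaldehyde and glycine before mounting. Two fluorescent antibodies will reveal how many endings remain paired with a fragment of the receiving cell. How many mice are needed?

These pairs, like the muscle lattice, will be seen only after processing, and every replicate will go through it. The distortion here is sticking, which can make unrelated fragments resemble partners. More mice would give a more precise estimate of a potentially inflated number.

Sample size should therefore wait for a better pilot. Formaldehyde itself clumps suspended synaptosomes despite the cold and the short exposure, probably because glycine never fully stops it. Use another crosslinker, EGS, at 2–2.5 mM for ten minutes, and quench with glycine. The negatively charged endings then cling to positively charged glass unaided. Waiting and pelleting aggregate even unfixed material, so process each sample promptly with few spins. Mix separately dyed portions at the outset, and only if two-colour particles prove rare, use the pilot's variation between animals to choose the number of mice.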